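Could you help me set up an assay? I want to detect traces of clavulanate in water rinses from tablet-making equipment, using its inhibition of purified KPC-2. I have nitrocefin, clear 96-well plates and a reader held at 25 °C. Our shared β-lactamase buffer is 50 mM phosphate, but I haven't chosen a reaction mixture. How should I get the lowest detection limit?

You are looking for a trace substance amid something millions of times, or at least thousands of times, more plentiful. With those odds, a supporting ingredient needs very little affinity to alter a protein's behaviour. A detergent added to keep a protein soluble, for instance, can leave it unfolding at a much lower temperature, probably by clinging to exposed greasy surfaces.

In the shared buffer, phosphate would interfere by keeping clavulanate from the active site. You would need more drug to see any inhibition, and lightly contaminated rinses could pass as clean.

Phosphate happens to be a competitive inhibitor of KPC-2, with a Ki around 7 mM, and the customary strength raises both Km and clavulanate's IC50 severalfold. Build your assay on 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Keep phosphate from stocks and samples below 0.5 mM in the well. Before fixing the detection limit, compare standard curves at several buffer concentrations, balanced to one ionic strength with NaCl, and choose the dilute range where they agree.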